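How can something pass an identity test perfectly and still be the wrong thing? Consider fetal mouse gonads undergoing sex reversal. Ovarian granulosa cells are recognised by having the protein Foxl2 and lacking Sox9. But another population, the supporting-like cells, can expand there and meet both requirements, so the tally is too high.

Or consider giving mice Staphylococcus aureus and later recovering bacteria with the same seven-gene type. You record successful colonisation, although the animals may have arrived carrying a different strain of that type. The biology differs, but in both cases the sample contains an alternative that the test cannot distinguish.

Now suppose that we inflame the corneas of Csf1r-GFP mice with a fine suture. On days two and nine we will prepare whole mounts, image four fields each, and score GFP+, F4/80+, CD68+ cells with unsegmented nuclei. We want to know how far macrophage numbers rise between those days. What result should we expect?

Notice that we are applying a standard checklist just as the tissue's inhabitants change. Every new arrival that fits will be added to the intended population. Our checklist corresponds to the seven genes, and we must ask who else could match it.

Virus-infected mouse skin supplies a candidate: Ly6G+ cells, probably not derived from monocytes, which show all four features and accumulate after monocytes do. If they enter the cornea, expect our score to exaggerate the rise. For a sterile corneal injury, that remains a suspicion.

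So neither four concordant features nor a second-week sample establishes a macrophage infiltrate. Digest additional corneas on both days and stain Ly6C and Ly6G, using clone 1A8. Separate the subsets among CD11b+ singlets, then examine each for your markers, ideally checking CX3CR1 in separate reporter mice. If Ly6G+ cells are rare, this objection disappears. If they are common, report them separately, by phenotype.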